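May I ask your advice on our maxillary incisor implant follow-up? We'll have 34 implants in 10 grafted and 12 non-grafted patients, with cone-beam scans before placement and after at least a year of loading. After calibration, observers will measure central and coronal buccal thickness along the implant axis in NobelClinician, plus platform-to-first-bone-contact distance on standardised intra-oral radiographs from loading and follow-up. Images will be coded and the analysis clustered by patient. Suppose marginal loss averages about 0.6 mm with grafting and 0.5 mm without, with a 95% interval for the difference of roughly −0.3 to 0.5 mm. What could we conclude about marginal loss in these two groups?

The observed difference of 0.1 mm is small beside the uncertainty of roughly 0.4 mm on either side. With 10 and 12 patients, that interval implies a between-patient standard deviation of roughly 0.45 mm, which is plausible for marginal bone change. Clustering properly prevents the 34 implants from counting as independent observations.

One concern is that locating first bone contact depends on the reader. On standardised intra-oral radiographs, a rough error of 0.2 mm per reading becomes about 0.3 mm for a change between two images. Averaged over these groups, it contributes only about 0.1 mm to the standard error of the difference, compared with a total near 0.2 mm, and it is already included in the interval. Perfect reading would narrow the limits only to roughly 0.3 to 0.35 mm either side. A reader's constant offset cancels on subtraction. To overturn the interpretation, readers would need to misjudge change by several tenths of a millimetre in one group specifically, which is unlikely with calibration, coding and a sharp platform landmark.

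Another concern is whether the measurement covers the place and period in which bone is lost. Intra-oral radiographs show mesial and distal levels, since the implant hides the buccal plate, and a baseline at loading omits earlier remodelling. Either could conceal changes of half a millimetre or more, but this limits the scope of the result without invalidating it. Buccal bone is a separate question for the cone-beam measurements.

Both groups therefore showed modest average interproximal loss after loading, about 0.5 to 0.6 mm, with no detectable difference between them. The data are compatible with grafted sites losing about 0.3 mm less to 0.5 mm more, so a large disadvantage is unlikely, but equivalence is not established if differences within that range matter clinically. Unless grafting was randomised, this describes the two patient groups and does not isolate the effect of grafting.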